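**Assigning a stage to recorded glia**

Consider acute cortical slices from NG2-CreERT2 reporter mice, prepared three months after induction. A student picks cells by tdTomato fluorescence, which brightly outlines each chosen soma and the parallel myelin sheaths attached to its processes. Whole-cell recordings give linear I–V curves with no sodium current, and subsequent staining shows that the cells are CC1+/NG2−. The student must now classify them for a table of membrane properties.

Classify these cells as mature, myelinating oligodendrocytes, and tabulate their properties as usual. That reading becomes doubtful when cells are found by native GCaMP3, which dims with maturation and leaves mainly differentiating cells visible, with the same curves and markers. Here the reporter is tdTomato, and it plainly shows cells connected to sheaths, so fading has not hidden the myelinating stage. Morphology, staining and physiology agree. State the reporter and selection criteria in the methods, and proceed without further staging controls.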